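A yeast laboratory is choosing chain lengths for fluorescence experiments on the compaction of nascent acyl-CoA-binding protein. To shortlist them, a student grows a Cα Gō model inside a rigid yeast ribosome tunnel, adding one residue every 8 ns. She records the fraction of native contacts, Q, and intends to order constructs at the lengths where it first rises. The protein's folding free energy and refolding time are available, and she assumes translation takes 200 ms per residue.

**Question 1. She argues that quick growth can only hide structure, so any rise in Q is trustworthy. Why might she order the wrong constructs?**

Quick growth can also create contacts. Each new residue needs space, which the chain provides by diffusing toward the exit. If residues arrive too soon, they seem to pack together and raise Q, even in a protein that folds only after release. Support for this explanation is slim, and it does not show that real ribosomes crowd their chains.

**Question 2. How should she choose the time between additions?**

She first tunes the contact energy to the folding free energy, since excessive attraction can trap partly folded chains in the tunnel. She then calculates:

Starting interval = real time per residue × (simulated refolding time / experimental refolding time).

If her model folds 100,000 times faster than the protein, this gives 2,000 ns. She also times the escape of released chains and treats intervals far below that time as doubtful.

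These estimates are only guides, and the threshold probably shifts with friction and tunnel geometry. The deciding test is to run a candidate interval alongside one ten times longer, with about 30 to 50 independent trajectories apiece. She accepts the shortest interval whose mean Q agrees with the slower profile at each length, within the uncertainty across trajectories. Any further acceleration needs the same test.

**Question 3. Which controls explain a high or a low Q?**

If Q is higher with faster growth, she should slow down and test for crowding. She looks for extra residues in the tunnel at matched length, for excess contacts that fade during a pause, and for an excess that vanishes without the ribosome.

If Q is low, she temporarily strengthens contacts to make partly folded chains inside the tunnel, then returns to the calibrated value. Prompt unfolding points to instability, with lack of time an unlikely cause.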